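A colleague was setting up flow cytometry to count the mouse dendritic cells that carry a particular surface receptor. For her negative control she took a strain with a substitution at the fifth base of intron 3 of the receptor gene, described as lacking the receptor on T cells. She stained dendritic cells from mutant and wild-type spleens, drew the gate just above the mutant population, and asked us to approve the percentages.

The gate needs another control. This substitution may only weaken splicing, and it spares every coding exon, so dendritic cells could make receptor even though T cells showed none. Her gate would then exclude real positives. She should expect some receptor until she has stained wild-type, mutant and validated deletion dendritic cells in one run. Mutant fluorescence above that of the deletion indicates residual protein, in which case she must gate on the deletion. If the two coincide, her original control is sound for these cells and this antibody.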